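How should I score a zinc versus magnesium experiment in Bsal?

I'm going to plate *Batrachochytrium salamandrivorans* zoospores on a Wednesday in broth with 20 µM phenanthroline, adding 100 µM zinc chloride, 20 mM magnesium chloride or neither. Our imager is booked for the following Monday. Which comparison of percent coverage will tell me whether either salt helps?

Book the imager for that Friday too. On Monday, neither salt will show detectable rescue. Give the cultures four more days in plain medium, though, and those that had either metal partly recover and overtake those given chelator alone. Discarding the plates on Monday throws away your answer.

Take Monday's pictures, then replace the broth with plain medium in exactly the same way throughout, using 1 mL for a 24-well plate. Take another set to verify that the spores stayed behind. On Friday, use the same settings and check that the extra coverage is sporangia, not precipitate.

Include solvent-only and metal-only wells, and repeat with independent harvests. Add 4 and 100 µM chelator groups as well, since the effect is known from a single strain and dose matters. Expect the former to recover unaided and the latter to stay flat even with metal.

Compare each combination with its chelator-only control on each day. A beta mixed model accounting for harvest, with multiplicity correction, will do. If a salt leads only on Friday, call it improved recovery and keep Friday in your protocol.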